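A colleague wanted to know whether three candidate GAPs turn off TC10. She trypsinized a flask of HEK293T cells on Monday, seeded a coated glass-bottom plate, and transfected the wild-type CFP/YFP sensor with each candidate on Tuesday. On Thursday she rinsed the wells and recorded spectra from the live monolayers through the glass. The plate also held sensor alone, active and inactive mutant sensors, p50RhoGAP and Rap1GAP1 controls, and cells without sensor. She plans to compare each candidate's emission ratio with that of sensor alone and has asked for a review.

Her plan is sound. The concern with TC10 arises when cells are trypsinized just before measurement. That treatment can take the overexpressed wild-type sensor from nearly fully active to baseline, which is useful for finding GEFs but leaves a GAP almost nothing to lower. Her cells met trypsin only at seeding, three days earlier, and were attached when she read them. She can proceed with the ordinary analysis.

1. Subtract the spectrum of the cells without sensor from every other spectrum, so that background from the cells and plate does not distort the ratios.
2. With excitation near 433 nm, calculate R as emission near 527 nm divided by emission near 475 nm. Average the positions read within each well.
3. Place sensor alone between the mutants by calculating (R − R_inactive)/(R_active − R_inactive). A value near one is expected for attached cells and leaves plenty of room for a decrease.
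4. Confirm that p50RhoGAP lowers the ratio and that Rap1GAP1 does not. As in any such assay, negative results mean little if the positive control fails or the starting signal is already at the bottom of the range.
5. Compare each candidate with sensor alone from the same plate, and repeat until there are at least three independent transfections.
6. Where constructs are available, test both the full-length protein and its isolated catalytic domain, since they can behave differently.

A reproducible decrease will show that the overexpressed candidate can reduce TC10 activity in cells, although it will not establish that the two proteins interact directly. She has no reason to change how she prepares the cells, and Thursday's plate can serve as her first replicate if its controls pass.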